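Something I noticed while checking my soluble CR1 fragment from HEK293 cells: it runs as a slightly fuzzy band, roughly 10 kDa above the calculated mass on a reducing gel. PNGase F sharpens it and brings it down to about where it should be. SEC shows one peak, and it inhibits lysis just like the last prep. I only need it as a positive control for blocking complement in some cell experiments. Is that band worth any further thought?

No, that band is what you'd expect. CR1 carries N-linked glycans, and HEK293 cells add a mixture of them, which makes the protein run high and slightly fuzzy. The collapse to a sharp band of about the right size after PNGase F confirms the explanation. With a single SEC peak and the same lysis inhibition as your last prep, you have all the characterization a positive control needs.

Go ahead and use it as it is, with the glycans on. A few things will help in the cell experiments:

1. Calculate molarity from A280 using the extinction coefficient predicted from the sequence. The glycans contribute essentially nothing at 280 nm, so there is no need to correct for the extra 10 kDa. For mg/mL, use the calculated polypeptide mass.

2. Start at about ten times the concentration that gave half-maximal inhibition of lysis, and try threefold above and below that in the first experiment. You may need more if your cells see a higher percentage of serum than the lysis assay used.

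3. Mix the fragment with the serum before it reaches the cells, since complement deposition starts within minutes. Include serum with buffer alone for the full signal, and heat-inactivated serum (56 °C for 30 minutes) for the background.

4. Freeze single-use aliquots at minus 80 °C, and keep a couple back to compare directly with your next prep.

If you read out C3 deposition, choose the antibody with a little care. CR1 helps factor I trim bound C3b to C3dg, which removes the C3c portion, so an anti-C3c stain reflects both reduced deposition and trimming. Anti-C3d gives a better measure of the total deposited.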